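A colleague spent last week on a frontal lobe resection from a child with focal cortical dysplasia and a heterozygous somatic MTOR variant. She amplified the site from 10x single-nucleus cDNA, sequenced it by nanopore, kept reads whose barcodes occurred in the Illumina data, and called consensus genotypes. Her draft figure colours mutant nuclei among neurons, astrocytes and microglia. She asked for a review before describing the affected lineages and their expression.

A nanopore molecule can have a valid barcode and an excellent consensus yet be spurious, so this figure may greatly overstate the mutants. She should add strict calls, requiring each barcode and UMI pair to appear among Illumina's MTOR reads, and name affected lineages from those alone. Her existing calls are useful only for comparing expression within those lineages, with directions checked against strict calls. If microglia remain mutant, she should examine DNA, preferably from single nuclei, before excluding them, because labs disagree about whether they carry such variants.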